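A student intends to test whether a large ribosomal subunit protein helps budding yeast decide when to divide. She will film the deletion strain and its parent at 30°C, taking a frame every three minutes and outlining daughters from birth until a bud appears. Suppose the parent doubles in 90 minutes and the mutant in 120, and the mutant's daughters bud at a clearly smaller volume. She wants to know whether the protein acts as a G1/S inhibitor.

Question 1. If a 30 fL newborn of each strain grows exponentially and buds after 45 minutes, how large is each at budding?

Answer. Budding volume is birth volume × 2^(G1 duration/doubling time), giving about 42 fL for the parent and 39 fL for the mutant. Identical timing yields a smaller cell.

Question 2. Wouldn't a slow cell with normal control wait until it caught up?

Answer. No. In media giving doubling times of 86–124 minutes, wild-type daughters born the same size bud after nearly the same average interval. Large-subunit deletions show this pattern too, so small budding size cannot identify a missing inhibitor.

Question 3. What should she measure, and how should she decide?

Answer. She should time G1 in at least 100 daughters per strain and sort them into shared birth-size bins, because smaller newborns wait longer. She can then average the mutant-minus-parent differences in median minutes, and do the same for volume gain. Reduced gain alone fits slow growth. She should pursue the inhibitor idea only if both fall, confirming with at least 300 daughters per strain.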